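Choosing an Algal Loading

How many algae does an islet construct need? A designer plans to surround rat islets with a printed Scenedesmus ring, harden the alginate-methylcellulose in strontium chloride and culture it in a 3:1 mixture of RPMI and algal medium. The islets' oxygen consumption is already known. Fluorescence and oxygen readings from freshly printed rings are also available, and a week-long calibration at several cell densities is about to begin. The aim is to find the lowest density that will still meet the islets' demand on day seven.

The calculation requires an oxygen output from algae that will stay alive. Rings taken directly from strontium into the RPMI mixture can appear healthy and die over the following days. Early readings then promise a supply that will not last, while late readings suggest that far more algae are needed. Raising the density does not address the cause.

Fix the transfer before calibrating. After ten minutes in 70 mM SrCl₂, withdraw the bath and at once immerse each whole construct in TRIS-phosphate medium for five minutes. Prepare this with 0.75 g/L sodium nitrate replacing ammonium chloride, which harms mammalian cells. Then add the culture mixture. A brief dip leaves most photosynthetic performance unprotected.

Allow four to seven days for photosynthetic yield to approach that of rings kept in algal medium. Measure net oxygen production under the intended red light, and select the lowest density whose output exceeds islet consumption. Verify dissolved oxygen in the assembled culture, including the first days.

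The evidence for this treatment covers one algal strain for up to a week. Islets reportedly tolerate it, but check their viability with and without immersion.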